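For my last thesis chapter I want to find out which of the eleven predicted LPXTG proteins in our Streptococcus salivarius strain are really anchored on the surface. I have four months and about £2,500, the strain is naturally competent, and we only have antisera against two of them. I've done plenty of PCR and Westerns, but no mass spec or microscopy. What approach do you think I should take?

I'd use the natural competence to tag each gene in the chromosome, then compare localisation in wild type and a sortase A deletion by Western. That suits your skills and should fit your budget.

1. In month one, delete srtA using an overlap PCR cassette, and check the genome for accessory sortases. Pilot FLAG tagging on the two proteins with antisera, so you can check that tagging preserves their behaviour.
2. In month two, tag the other nine. Insert the tag after the signal peptide cleavage site or well upstream of LPXTG, since sortase removes a C-terminal tag. Then transform the deletion into each strain.
3. In month three, blot medium, protoplasts and mutanolysin wall digests made in 20% sucrose, with a cytoplasmic control. Anchored proteins should stay with walls after boiling in SDS, and lose that attachment without sortase. Digestion can also free tightly bound, unanchored protein, so look for a shift into the medium or SDS extract in the mutant, even if a wall band remains. If nothing shifts, mutate that protein's motif or delete any accessory sortases before calling it anchored.
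4. Use month four for repeats and whole-cell dot blots to test surface exposure.

Sample both exponential and stationary cultures, and check undetected candidates by RT-PCR, since no band may just mean no expression. Very large adhesins will need 3 to 8% gels.

If the pilot tagging is slow, send SDS-washed walls from both strains, in triplicate, to a proteomics facility. They can handle digestion and analysis, but get a quote early.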